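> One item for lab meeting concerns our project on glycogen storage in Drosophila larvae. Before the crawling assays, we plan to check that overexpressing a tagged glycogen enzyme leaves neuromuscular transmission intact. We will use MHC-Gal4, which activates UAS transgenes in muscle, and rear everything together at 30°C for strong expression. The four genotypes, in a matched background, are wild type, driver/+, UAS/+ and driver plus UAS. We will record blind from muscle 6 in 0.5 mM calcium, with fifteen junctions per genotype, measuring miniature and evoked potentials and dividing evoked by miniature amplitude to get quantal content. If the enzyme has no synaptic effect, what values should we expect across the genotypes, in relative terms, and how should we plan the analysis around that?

The tempting expectation is four equal sets of values, but that requires everything accompanying the enzyme to be harmless too. Background is matched and recording is blind, so neither is a likely source of differences. Rearing at 30°C can alter junction growth and transmission, but all genotypes share that exposure. The UAS insertion could disrupt a gene or leak, although a large effect in a heterozygote is unlikely, and UAS/+ would reveal it.

Gal4 is harder to dismiss. Two genotypes make a foreign transcriptional activator in the very muscle you are recording, at a temperature chosen to make it highly active. From general knowledge of flies, strong Gal4 expression can disturb cells without any UAS target. Sharing an incubator does not cancel that, because only the driver carriers experience the combination.

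How would it reach your measurements? A stressed muscle could have lower input resistance or reduced glutamate receptor function, either of which would shrink miniature potentials. I also know that this junction compensates for reduced receptor function by releasing more vesicles. Evoked amplitude could then look normal while quantal content rises. For illustration, miniatures at 70 percent of normal with unchanged evoked responses would give about 140 percent quantal content. Against wild type or UAS/+, that would look convincingly like an enzyme phenotype.

My prediction for an inert enzyme is therefore two pairs, with wild type resembling UAS/+ and driver/+ resembling driver plus UAS. If the pairs separate, I would expect smaller miniatures, roughly preserved evoked responses and higher quantal content in the driver pair. I am fairly confident of the pairing, but the separation is a risk whose size and direction your data must establish.

Keep all four genotypes and analyse each measure with driver, UAS and their interaction as factors, treating junctions as nested within larvae. Make driver plus UAS against driver/+ the primary comparison, without pooling the controls. Call transmission unaffected by the enzyme only if that comparison's confidence intervals fall within margins you set beforehand, even if both groups differ from wild type.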